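A structural biologist naturally assumes that peptide β-sheets will scatter X-rays into a 4.8 Å peak. Some sheet fibrils instead give a peak near 6 Å, possibly through different packing, and their sheets can be written off.

Similarly, a PCR test infers papillomavirus integration when a short viral target is disrupted. Viruses that integrate by breaking elsewhere keep that target and are scored as unintegrated. Each test equates a whole category with one member's signature.

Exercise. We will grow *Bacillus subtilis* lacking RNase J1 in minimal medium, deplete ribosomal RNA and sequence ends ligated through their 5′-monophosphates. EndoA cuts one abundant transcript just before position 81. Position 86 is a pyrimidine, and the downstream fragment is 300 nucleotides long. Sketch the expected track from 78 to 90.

Solution. Here one signature, the monophosphate, stands for all cleavage, so cuts without it will go unrecorded. EndoA's hydroxyl end corresponds to the unusual fibril or the break outside the PCR target. Position 81 will look uncut.

Neither comparison predicts the rest, because here the molecule itself gets shorter. In these cells an unidentified activity removes two nucleotides from the hydroxyl end, exposing a monophosphate. Draw little or nothing at 81 and a clear peak at 83. A pyrimidine six positions after the cut is associated with a second two-nucleotide step, so add a likely peak at 85. Label both as products of one cut, and check with a kinase-treated library, which should also recover 81.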